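A vaccine researcher would naturally assume that a monkey with negative PCR results months after exposure was never infected. Yet some such animals have immune memory of a protein found in the virus but absent from the vaccine. They were probably infected and then controlled it. More generally, a process that has subsided can resemble one that never got going.

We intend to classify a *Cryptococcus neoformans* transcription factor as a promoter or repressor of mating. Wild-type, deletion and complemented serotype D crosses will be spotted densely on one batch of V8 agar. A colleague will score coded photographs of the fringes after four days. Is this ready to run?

The verdict rests on one inspection long after the trigger, when an early response may already be spent. Like the negative PCR, a thin fringe could mean either that little happened or that it finished early. A repressor could therefore be recorded as a promoter, and complementation would not expose the error. Unlike the vaccine researcher, who hunts for traces, you can watch the beginning directly.

Crosses lacking a repressor can filament by about eight hours and still end with less fringe than wild type, perhaps because they shut down sooner. Findings vary among labs, so check before assigning a role:

1. Mix partners equally, match counts across strains, and dilute until cells lie apart but wild type still filaments.
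2. Spread by tilting on thinly V8-coated slides. Keep them moist at 26°C under matched lighting, with ordinary spots alongside.
3. Photograph the sparse interior at 100–200× at 8–9, 18 and 44 hours.
4. Take earlier, more numerous mutant filaments as evidence of a repressor, whatever the fringe shows. Later, fewer filaments support a promoter.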